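A deadline fitted to something fast makes slow things look like failures. I've been reading about leaves given genes for a bioplastic. Fluorescent markers peak within five days, but polymer seems to build up much more slowly, so a harvest timed by the marker makes working genes look useless.

Prion-infected brain slices mislead in the same way. Those from normal mice lose neurons many weeks later than those overproducing prion protein, and look spared if examined on a schedule adapted from the faster tissue.

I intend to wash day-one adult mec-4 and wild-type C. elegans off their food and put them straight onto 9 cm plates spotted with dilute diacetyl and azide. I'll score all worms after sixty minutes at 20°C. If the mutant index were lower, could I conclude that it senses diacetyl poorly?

Sixty minutes suits wild type, just as the early harvest suits the marker. My mutants would spend about a quarter of it in clumps caused by washing, which should depress their index. They can really underperform on diacetyl, but I couldn't separate that from their late start. And whereas polymer accumulates while one waits, my gradient deteriorates, so counting later or discarding worms at the origin wouldn't equalise exposure.

Before claiming a defect, I need both strains dispersed before there is any odor. I'll wait 15 minutes after plating, inspect them, add diacetyl and solvent, and hold back the azide for 5 minutes more. All plates will then sit for 150 minutes, and only worms caught at either spot will enter the index.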